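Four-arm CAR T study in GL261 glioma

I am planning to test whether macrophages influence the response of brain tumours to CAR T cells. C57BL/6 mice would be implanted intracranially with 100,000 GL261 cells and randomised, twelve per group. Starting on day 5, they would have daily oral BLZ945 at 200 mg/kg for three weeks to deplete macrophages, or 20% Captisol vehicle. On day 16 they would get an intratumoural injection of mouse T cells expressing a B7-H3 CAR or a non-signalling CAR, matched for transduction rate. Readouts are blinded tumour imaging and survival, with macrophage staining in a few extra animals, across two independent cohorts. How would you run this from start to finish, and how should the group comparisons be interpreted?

BLZ945 could confound this by acting on the CAR T cells directly, but it is highly selective for CSF1R, which T cells essentially lack. Any change in their activity is therefore much more likely to come through myeloid cells.

Confirm B7-H3 expression, implant, image and randomise into four arms. Dose on days 5–25, stain the extra brains and inject T cells on day 16, then image blind until predefined humane endpoints. Analyse survival with a drug-by-CAR interaction, stratified by cohort.

The non-signalling arms show the drug's effect alone, and the vehicle arms show the CAR's. With depletion confirmed, greater CAR benefit under BLZ945 means macrophages restrain therapy, while reduced benefit means they support it.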